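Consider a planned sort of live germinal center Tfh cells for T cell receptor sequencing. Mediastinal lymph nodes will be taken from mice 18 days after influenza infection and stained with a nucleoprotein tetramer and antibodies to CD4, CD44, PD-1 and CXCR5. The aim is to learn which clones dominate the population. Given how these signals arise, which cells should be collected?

A sorter sees surface proteins, so its gate stands in for Bcl6 only when the two rise together. Around days 6–7 they are out of step: PD-1 and CXCR5 are high before germinal centers exist, while Bcl6 remains intermediate. Laboratories disagree about that window, so a sort then would call for checking Bcl6 intensity and germinal center formation.

By days 14–21, the response is established and the high gate selects the cells richest in Bcl6. Day 18 falls within that span. It follows that you should collect the tetramer-positive CD44^hi PD-1^hi CXCR5^hi cells as usual.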